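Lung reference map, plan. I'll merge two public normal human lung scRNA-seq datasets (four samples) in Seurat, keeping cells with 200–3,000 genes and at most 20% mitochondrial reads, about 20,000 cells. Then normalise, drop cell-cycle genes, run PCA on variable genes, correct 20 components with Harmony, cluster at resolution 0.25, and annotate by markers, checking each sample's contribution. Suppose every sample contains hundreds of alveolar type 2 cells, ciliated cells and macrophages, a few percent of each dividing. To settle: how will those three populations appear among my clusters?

Dropping cell-cycle genes does not erase the whole proliferation signal, since dividing cells also raise histone, replication and other transcripts that standard lists miss. Could that pull dividing cells from different lineages into one mixed cluster, or blur the three populations?

To blur them, the residual signal would have to rival lineage identity across the 20 components. Here the strongest cycle markers are gone, only a few percent of cells are affected, and epithelial and myeloid cells differ by hundreds of genes. Dividing cells keep their lineage programmes, and resolution 0.25 favours broad groups. At most I might get a small proliferating satellite, probably of macrophages, which would leave the main clusters intact. All three types occur in every sample, so Harmony has real counterparts to align, and each is far too abundant to be overlooked among 20,000 cells.

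I expect three clearly separate populations, each drawing cells from all four samples. Alveolar type 2 cells will be marked by SFTPC, SFTPA1 and LAMP3, ciliated cells by FOXJ1, TPPP3 and CAPS, and macrophages by CD68, C1QA and MARCO. Each should form one main cluster, although macrophages may divide into neighbouring FABP4-high alveolar and monocyte-derived groups. Most dividing cells should sit with their own type. I will keep the pipeline as planned and annotate by those markers.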